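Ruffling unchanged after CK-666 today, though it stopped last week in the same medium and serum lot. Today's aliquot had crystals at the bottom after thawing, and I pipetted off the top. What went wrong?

The CK-666 had almost certainly come out of solution. Those crystals held much of the drug, so the liquid you took from the top delivered too low a dose. This usually happens when a concentrated stock isn't fully redissolved after freezing, or when the DMSO has absorbed water through repeated opening.

Discard that aliquot, because removing liquid has changed its concentration even if you dissolve what remains. For the next attempt:

- Warm an unopened aliquot to 37 °C for five to ten minutes and vortex well. Spin it briefly and check for a pellet, which is easier to see than suspended crystals. A few minutes in a bath sonicator helps with stubborn material.
- If it won't clear, make a new 50 mM stock in fresh anhydrous DMSO. Store tightly capped, single-use aliquots at -20 °C, and let them reach room temperature before opening to avoid condensation.
- Dilute into prewarmed medium and mix immediately, since the drug can also precipitate at this step. Use last week's dose and match the DMSO in the control. For reference, 100 µM from a 50 mM stock gives 0.2% DMSO.

Before repeating the whole experiment, compare one well of fully dissolved drug with one of DMSO. Film the same cells for five minutes before treatment and again after 15 to 30 minutes, by which time ruffling should have clearly subsided. Look for crystals in the medium while you're at the microscope.

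If a clear aliquot also fails, test a stock freshly made from powder. The original may have been incompletely dissolved when you divided it, leaving different amounts in each tube. Only if fresh stock fails too would I look at cell density, passage number or the strength of any ruffling stimulus.

Record today's run as a failed dosing, since it doesn't count against last week's result.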